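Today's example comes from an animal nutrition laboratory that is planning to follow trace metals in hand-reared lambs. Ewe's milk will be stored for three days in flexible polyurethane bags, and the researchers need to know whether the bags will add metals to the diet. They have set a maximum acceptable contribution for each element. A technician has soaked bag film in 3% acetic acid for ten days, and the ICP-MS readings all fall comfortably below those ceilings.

Would you order the bags? We all learn that acids dissolve metals, so the test sounds severe. Yet an elastomer can give much more lead or nickel to 50% ethanol, our usual substitute for milk. For lead, the gap can exceed two orders of magnitude. Perhaps ethanol carries out metals bound to organic additives, though that is unproven. What matters is that you run both liquids and let the larger number decide, element by element.

Start by cutting separate replicate pieces for 3% acetic acid and for 50% ethanol. You still want acid, since it tends to win for zinc and aluminium and sometimes wins for lead. You can skip water and weak ethanol. Work out each piece's area, edges included, and cover it in a polypropylene tube with 2 mL per cm². Give each liquid its own blanks, treated identically throughout, and its own quantification limits. Otherwise a dirty solvent could fool you.

Because storage lasts beyond a day, hold everything at 40 °C for ten days. Twenty-four hours is for contact of a day or less, and a clean first day does not predict the tenth. Blot and weigh the film beforehand, after one day and at the end. Marked swelling followed by weight loss hints at breakdown, but film that hardly swells can still release metal.

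Next, spike each extract with ruthenium and dilute it tenfold in 3.5% nitric acid. Ninety minutes of sonication at 70 °C removes the ethanol. Top up, measure by ICP-MS, and use the ruthenium to correct the dilution.

Now pick each element's higher concentration. Multiply it by the bag's area-to-volume ratio over the tube's, and compare that with the ceiling, repeating anything close. We do not know how faithfully ethanol imitates milk with these materials, so before rejecting the bags, analyse milk stored in one alongside milk that never touched it.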